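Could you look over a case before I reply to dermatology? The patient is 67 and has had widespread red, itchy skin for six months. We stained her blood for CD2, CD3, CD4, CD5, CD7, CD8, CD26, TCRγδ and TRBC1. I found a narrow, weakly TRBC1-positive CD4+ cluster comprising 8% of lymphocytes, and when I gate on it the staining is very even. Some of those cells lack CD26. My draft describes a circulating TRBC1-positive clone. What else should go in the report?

Please take the word "clone" out for now. Dim clusters are a common artefact when TRBC1 is the only isoform stained, and a patient with eczema could show this picture. The even staining adds nothing, because you selected the cells for that intensity.

1. Tell dermatology that a TRBC1-dim subset comprises 8% of lymphocytes, may be artefactual, and is indeterminate for clonality.
2. Rebuild the gate without TRBC1. Remove γδ cells and look for a distinct CD4+ population with CD7 or CD26 loss or other altered antigens.
3. Rerun the panel with TRBC2 added to the same tube, acquiring at least 200 events in that gate. Her background CD4+ cells should form two clear groups, typically at a TRBC2:TRBC1 ratio near 1.3.
4. Call restriction if the suspect population's ratio is above 5.7 or below 0.18, using locally verified limits. If surface CD3 or TRBC remains weak, repeat with cytoplasmic staining.

Leave the isoform unstated too, since real neoplasms with dim TRBC1 often prove TRBC2-restricted. If you cannot obtain TRBC2, her presentation justifies Vβ analysis or TCR gene rearrangement testing.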